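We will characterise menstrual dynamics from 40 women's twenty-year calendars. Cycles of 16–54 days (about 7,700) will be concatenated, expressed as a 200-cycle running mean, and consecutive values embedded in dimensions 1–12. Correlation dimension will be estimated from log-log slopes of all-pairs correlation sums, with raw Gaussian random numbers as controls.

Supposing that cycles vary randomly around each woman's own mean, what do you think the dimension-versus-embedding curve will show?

A correlation sum responds to how closely embedded points lie together, whatever causes that closeness. Consecutive 200-cycle means share 199 values, so even independent cycles acquire a lag-one correlation of 0.995. Twelve consecutive values are nearly identical, placing every vector close to the diagonal.

Concatenation strengthens this effect. Each woman contributes about 190 cycles, so the running mean mostly drifts between individual averages. Assuming a within-woman standard deviation of roughly three days, each step is about 0.02 days, against an overall spread of perhaps two days. The cloud is therefore a thin thread. Its random, high-dimensional structure appears only at tiny radii, where all-pairs counting admits temporal neighbours that also depress the slope. Raw Gaussian controls undergo none of this processing.

The likely curve will flatten or creep upward at a low dimension, roughly 1–2 depending on the radii fitted, while the Gaussian curve keeps climbing until sample size limits it. This would resemble low-dimensional deterministic dynamics even though none exists. A meaningful test would use unsmoothed cycles embedded within each woman, exclude temporally close pairs, and compare them with within-woman shuffles processed identically. Under the proposed smoothing, those shuffles should reproduce the same false plateau.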